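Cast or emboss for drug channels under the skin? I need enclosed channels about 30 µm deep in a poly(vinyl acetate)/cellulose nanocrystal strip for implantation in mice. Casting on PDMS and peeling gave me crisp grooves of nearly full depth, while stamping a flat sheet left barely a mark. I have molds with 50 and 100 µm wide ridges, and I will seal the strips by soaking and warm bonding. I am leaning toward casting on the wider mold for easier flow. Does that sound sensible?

Use the narrow mold, and add a pressing step to your casting. Crisp peeled grooves are deceptive, because your 30 µm could shrink to about 8–15 µm when the water-softened layers are joined.

After a week of vacuum drying at 60 °C, sandwich the film and mold together between PTFE sheets and press for one hour at 90 °C. Let them cool before you peel. This stiffens and strengthens the film, possibly by densifying it, and the channels survive sealing much better. You will have to find the minimum effective pressure with scraps. Treat the cover likewise on its flat slab. Soak both overnight in 20 °C deionized water, line them up, and bond at 50 °C for 15 minutes.

Pressing will not rescue the wide design, since a wet roof spanning 100 µm can sag and stick in the body. The case for 50 µm rests on limited animal work, and your shallow depth may demand narrower still. Inspect cross-sections after bonding and after a pilot implantation, and use only strips that release air solely from their outlets when submerged.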